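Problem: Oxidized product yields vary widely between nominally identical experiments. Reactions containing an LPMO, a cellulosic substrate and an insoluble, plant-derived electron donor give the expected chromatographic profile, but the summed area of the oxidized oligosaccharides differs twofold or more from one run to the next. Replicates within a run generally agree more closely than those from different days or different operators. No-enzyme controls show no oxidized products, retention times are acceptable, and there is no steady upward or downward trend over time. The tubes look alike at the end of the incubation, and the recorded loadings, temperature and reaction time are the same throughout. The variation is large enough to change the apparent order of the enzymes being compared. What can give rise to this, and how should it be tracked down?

The likeliest cause is variation in the insoluble donor. It both reduces the LPMO and generates the H2O2 that usually limits the reaction, so differences in its delivered amount or condition change yield without changing the profile. The candidates, in order, are:

1. The donor is dispensed or aged differently. Settling changes the dose, while hydration and air exposure change reactivity. Sieve one dry batch, weigh it into each tube, and keep the time from wetting to enzyme addition short and equal. If lignin is the sole donor, washing removes soluble phenolics that appear to carry its electrons, and a day's warm hold with cellulose before adding enzyme can lower yield even with nothing removed. This may not apply to every system, so check any hold against fresh assembly, with equal time after enzyme addition. Check the final pH, which strongly affects peroxide production.
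2. Mixing and aeration differ. Standardize tube type, fill volume, orientation, shaker and number of openings, and dispense cellulose from a stirred stock with wide-bore tips.
3. Workup or detector response varies. Electrochemical response can change despite stable retention times, and C4-oxidized products are unstable in heat and alkali. Stop reactions by filtration, keep the delay before injection constant, and bracket samples with an oxidized standard.
4. Enzyme aliquots or trace copper differ. Free copper alters peroxide production, so copper-load and desalt each enzyme once, freeze single-use aliquots, and share one buffer batch.

Start by reinjecting retained high-yield and low-yield filtrates in one sequence. If the gap closes, the problem is probably analytical.

If it persists, have two operators run triplicates on the same day, each using both their own and the other's donor preparation, plus a control with fresh 1 mM ascorbate. Share all other reagents and analyze everything together. Yield that follows the preparation implicates its condition. An operator difference seen only with the insoluble donor points to dispensing or the delay before adding enzyme, while one also seen with ascorbate points to cellulose dosing, mixing or workup. If everything agrees, repeat on another day, then swap enzyme aliquots and buffers one at a time.

Even if some variation remains, the enzymes can be ranked by including all of them in every run and normalizing to one reference enzyme over at least three days. Use several time points, since early inactivation can reverse an endpoint ranking.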